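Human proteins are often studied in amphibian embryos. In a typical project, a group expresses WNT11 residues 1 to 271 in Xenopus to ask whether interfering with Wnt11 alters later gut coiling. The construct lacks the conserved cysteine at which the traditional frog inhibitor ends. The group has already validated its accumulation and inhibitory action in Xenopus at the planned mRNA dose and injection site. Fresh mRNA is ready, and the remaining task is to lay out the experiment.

Inject the existing construct under its validated conditions and compare the tadpoles with control siblings from several clutches. Use a tracer to verify targeting, score coiling without knowing the treatment, and record severely malformed animals separately, since an early defect can distort the gut indirectly. A small pilot will show how many embryos survive to scoring and how many must be injected.

The missing cysteine is no reason to redesign. Endpoint choice causes trouble when a cut that works in one ortholog is assumed to work in another. Neither length nor that cysteine reliably predicts strength, so an untested adaptation calls for several neighboring truncations, judged by protein level and by a phenotype that separates blockade from excess signaling.

In this project, the human fragment's own performance is already known in the same host, at the same dose and site. Nothing is being inferred from the frog protein. The fragment need not be the strongest possible inhibitor to answer the question, and the group can proceed without further cloning.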